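Dear student,

Someone growing ammonia-oxidising archaea would naturally think that more ammonium means more cells. But unless pyruvate is increased too, multiplication can stop early, probably because pyruvate is spent removing the cells' peroxide. They go on making nitrite all the while, so the culture appears well fed.

Someone studying gut bacteria might likewise trust diluted fecal liquid as a natural medium. In it, the bacteria show virtually no new DNA synthesis, probably because it is too poor. Mixed equally with rich broth, it works. Both researchers supply something that looks like enough, and then misread what the cells do.

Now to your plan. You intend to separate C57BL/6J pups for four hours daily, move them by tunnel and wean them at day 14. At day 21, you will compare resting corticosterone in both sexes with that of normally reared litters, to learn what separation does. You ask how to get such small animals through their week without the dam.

You will be choosing everything that a rapidly growing animal eats. Any gap in that provision will hold it back, and the damage will be charged to your treatment. Recovery gel is the tempting choice, but like ammonium it can supply fuel without the supporting ingredients. An emptied cup, like accumulating nitrite, would reassure you falsely. You would overestimate the stress of separation.

In these mice, diet can decide whether corticosterone rises at all. Low-protein, vitamin-free gel alone produces lighter pups with higher levels, and malnutrition may be why. Moistened chow leaves both measures near those of controls. Adding chow to gel weakens its effects, but chow alone is the simpler choice.

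Use moistened complete chow from day 14, follow weights, and agree on humane endpoints for failure to grow. Add unseparated litters weaned early onto the same chow. Take no effect size from gel experiments, however reduced, and pilot behavior or stress reactivity as your primary outcome.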